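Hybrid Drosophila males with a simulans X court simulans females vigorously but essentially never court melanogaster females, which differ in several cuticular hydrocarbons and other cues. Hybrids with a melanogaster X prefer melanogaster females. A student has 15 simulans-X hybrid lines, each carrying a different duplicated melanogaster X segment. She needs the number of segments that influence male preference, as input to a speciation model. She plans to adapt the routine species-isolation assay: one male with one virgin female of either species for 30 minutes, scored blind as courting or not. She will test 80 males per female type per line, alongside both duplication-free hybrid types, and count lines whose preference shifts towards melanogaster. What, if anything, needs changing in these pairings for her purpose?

Your student's assay is built to ask whether a male accepts another species, and for that it does not matter how many cues put him off. Counting segments asks more of it, because each segment must produce a visible change on its own.

Her sample size is reasonable for moderate effects, since 80 males give a standard error of at most about six percentage points per proportion. Testing both female types also helps separate preference from general sluggishness. The difficulty is that melanogaster females differ in several cues, and the starting males essentially never court them. If two cues are each enough to prevent courtship, a segment that abolishes aversion to one still leaves the male refusing. He also continues to court simulans females, so the line scores as unchanged despite a real effect.

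The melanogaster-X controls cannot exclude this, because they carry all the segments together. More males would hardly help while another cue blocks courtship, and offering both females at once would probably just send him to the simulans female. She could therefore count few or no segments when several matter, giving the model the wrong genetic architecture.

What she needs is a female that presents one barrier at a time. I would keep the existing pairings as references and add simulans females perfumed with individual melanogaster hydrocarbons, starting with 7,11-heptacosadiene, alongside solvent-treated females. She should first use the duplication-free hybrids to choose doses that only partly suppress courtship by simulans-X males, leaving room to see a shift, and then count lines in which that suppression is weakened. The total should enter the model as a minimum, since segments affecting untested cues, acting only in combination or masked by the simulans copy could still be missed.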